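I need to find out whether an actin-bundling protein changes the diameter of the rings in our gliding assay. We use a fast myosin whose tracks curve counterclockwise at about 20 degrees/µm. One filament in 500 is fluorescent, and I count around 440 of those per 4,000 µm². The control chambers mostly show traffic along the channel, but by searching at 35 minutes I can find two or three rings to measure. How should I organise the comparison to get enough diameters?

Your counts imply 440/(4,000 × 0.002) = 55 filaments/µm², which is nearly four times the recommended density. Filaments have to curve out of the streams left by perfusion before they can form rings, and crowding seems to keep those streams intact. More searching would leave you with a few late rings of unknown age as your baseline. Get the controls forming rings promptly first.

1. Using sparse actin, check that extra myosin no longer increases curvature, and then fix the motor loading. Your present curvature gives a circle of 115/20, or about 6 µm, across. Expect rings to be larger than this.

2. Bring the density down to about 15 filaments/µm². This is the change that matters most. Begin with 2.4 µM unlabelled filamentous actin and your usual tracer ratio, and adjust until you count about 120 fluorescent filaments per field.

3. Attach the actin in ATP-free buffer, wash away whatever has not bound, and only then add ATP. Leave out methylcellulose, which can destabilise rings at 0.5% or above.

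4. Film for 15–20 minutes from ATP addition under low illumination. Choose a fixed scoring time after ten minutes, since some of the first rings fall apart.

5. Accept rings that hold their position and rotate counterclockwise, allowing for about a tenth of the filaments going backwards. If channel-aligned traffic remains, cut the actin further and check your wash. If you see only solitary circling, add some back.

6. Run independent chambers with and without the bundler at matched, measured densities. Record inner and outer diameters, and treat each chamber as a replicate.

The density target comes mainly from one motor, and its lower limit is unknown. A bundler can also change how soon rings appear, so pilot a loading on either side of 15 in both conditions before settling on a shared density and scoring time.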